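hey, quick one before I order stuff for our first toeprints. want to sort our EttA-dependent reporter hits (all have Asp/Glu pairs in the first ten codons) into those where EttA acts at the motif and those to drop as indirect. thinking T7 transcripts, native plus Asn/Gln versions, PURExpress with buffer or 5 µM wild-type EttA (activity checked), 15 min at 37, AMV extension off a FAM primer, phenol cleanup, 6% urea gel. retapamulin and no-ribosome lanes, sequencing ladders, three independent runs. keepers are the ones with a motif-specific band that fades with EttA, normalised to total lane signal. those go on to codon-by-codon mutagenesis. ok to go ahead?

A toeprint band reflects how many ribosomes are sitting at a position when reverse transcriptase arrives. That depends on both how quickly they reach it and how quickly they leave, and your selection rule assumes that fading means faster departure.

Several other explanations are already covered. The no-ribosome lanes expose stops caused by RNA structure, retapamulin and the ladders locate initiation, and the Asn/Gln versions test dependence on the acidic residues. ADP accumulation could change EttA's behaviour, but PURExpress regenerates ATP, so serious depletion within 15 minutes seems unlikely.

Reduced entry could also fade a band, but the keepers will be tested further. The discarded hits will not, so must a direct target give a band at all? Only if its ribosomes stay on the mRNA. Acidic residues early in a nascent chain can destabilise the ribosome while the exit tunnel is nearly empty, and all your hits have such a sequence. With buffer, ribosomes could fall off at the motif, and with EttA they could move past it. Both lanes would be blank there, and you would call a real site indirect.

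Seeing such a site requires holding the ribosome in place. EttA needs ATP hydrolysis to leave, so an ATPase-deficient version may capture ribosomes where it acts.

I would add EttA-EQ2 lanes for both native and Asn/Gln transcripts, starting at 5 µM and titrating down if it traps everything at initiation. Keep hits with an internal EQ2 band that disappears on the Asn/Gln version, even if the buffer lane is blank. Treat hits with no band in any lane as unresolved.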